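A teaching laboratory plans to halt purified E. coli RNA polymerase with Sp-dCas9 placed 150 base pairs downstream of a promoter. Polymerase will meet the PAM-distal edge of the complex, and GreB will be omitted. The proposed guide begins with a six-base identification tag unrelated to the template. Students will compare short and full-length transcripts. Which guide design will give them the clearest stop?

Delete the tag. Six unpaired bases on a guide's 5′ end allow more polymerase through from the PAM-distal side, although the PAM-proximal block is unaffected. Then extend the bare guide's 5′ end with the reverse complement of its first six or seven bases. This inverted repeat, thought to bridge the DNA bubble, reduces read-through from about 40% to about 10% without GreB. Because these effects are established at just one target, compare the bare and extended guides on the class template, and give students the one that blocks better.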